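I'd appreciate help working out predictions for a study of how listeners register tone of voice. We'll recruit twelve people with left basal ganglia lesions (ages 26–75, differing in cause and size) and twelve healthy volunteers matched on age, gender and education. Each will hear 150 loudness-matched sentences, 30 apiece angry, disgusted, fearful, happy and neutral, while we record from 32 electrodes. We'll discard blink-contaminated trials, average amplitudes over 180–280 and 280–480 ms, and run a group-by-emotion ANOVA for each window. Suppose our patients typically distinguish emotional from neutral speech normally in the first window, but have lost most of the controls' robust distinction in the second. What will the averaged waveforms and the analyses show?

If this study gave a wrong answer despite good matching and clean recordings, I would look first at the averaging, which hides differences between people. With such varied lesions, one unusual patient could pull the group mean. But you are supposing that the late loss is typical, so that person would have to conceal it. If eleven patients kept a quarter of the normal effect, the twelfth would need roughly nine times the normal effect to restore the mean. That is implausible and would be obvious in individual plots. A milder outlier could add variance and weaken the test, but would leave the pattern intact.

Averaging also hides timing. Responses that were delayed or variable across trials could look diminished in a fixed window. However, a 200 ms window tolerates shifts of a few tens of milliseconds, and a general timing problem should also disturb the narrower early window, where your patients are normal. Blink rejection is similarly unlikely to create the pattern, since losing some of the 30 trials makes mean amplitudes noisier without systematically shrinking them.

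I would therefore expect the waveforms to reflect what you have supposed. At 180–280 ms, both groups should show a P200, probably largest frontocentrally, with similar separation between emotional and neutral sentences. The ANOVA should give a main effect of emotion with little evidence of an interaction. At 280–480 ms, the controls' emotional traces should remain distinct from neutral, while the patients' largely converge. That should give a group-by-emotion interaction, with clear emotional-versus-neutral contrasts in controls and small, probably nonsignificant ones in patients. With twelve per group, significance is likely if the control effect is as robust as you suppose, though not guaranteed. To claim that the deficit is specifically late, also test the group-by-emotion-by-window interaction.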